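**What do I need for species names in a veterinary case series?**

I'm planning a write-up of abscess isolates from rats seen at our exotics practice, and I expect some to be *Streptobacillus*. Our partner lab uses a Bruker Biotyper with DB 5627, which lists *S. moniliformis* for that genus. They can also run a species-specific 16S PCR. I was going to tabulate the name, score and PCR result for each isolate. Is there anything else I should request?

Hold every high scorer at "*Streptobacillus* sp." until it has been sequenced. With only *S. moniliformis* in the library, a sister species can score 2.0 or more, just as real members do. Supposedly specific PCRs amplify relatives as well, so your table could show two tests agreeing on the wrong name. A low score doesn't rule out the genus, either.

Ask for the following work.

1. Sequence about 1,480 bases of 16S and align them with type strains. Genuine *S. moniliformis* gives 99.8–100% identity, while sister lineages give around 98–98.6%. A cutoff of 97% or 98% can merge them.
2. Concatenate *groEL*, *recA* and *gyrB*. Build a maximum-likelihood tree with 100 bootstraps, including type strains and confirmed isolates, and see whether yours fall inside the species' cluster.
3. For anything ambiguous, calculate genome-wide average nucleotide identity with the type strain in both directions. The species boundary lies at 95–96%.

Experience differs from lab to lab, so have your partner check its system by sequencing 16S from several high scorers and a confirmed control. If all reach 99.8%, accept those calls, though that doesn't prove the library would reject a sister. If one branches off while the control matches, keep "sp." and confirm by tree or genome. That exposes a misidentification without explaining it.

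Shared peaks with no rival entry may be the cause, or the spectra may simply be too similar for routine scoring. They do differ slightly, so a dendrogram can flag outliers, and confirmed spectra can be added to the library. Neither is a proven fix, and both need validating on independent isolates.

The false match is documented for one lineage on your library version, and its frequency is unsettled. Budget for sequencing, and print *S. moniliformis* only for the isolates it confirms.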